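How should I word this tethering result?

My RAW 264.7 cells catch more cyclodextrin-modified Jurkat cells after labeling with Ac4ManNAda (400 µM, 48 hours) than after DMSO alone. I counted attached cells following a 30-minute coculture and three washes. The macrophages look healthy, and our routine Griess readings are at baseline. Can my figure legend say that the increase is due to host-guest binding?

Best answer: Not yet, because adamantane activates these cells while leaving Griess readings unchanged. Even without cyclodextrin, expect higher CD11b, with CD86 and F-actin rivaling a lipopolysaccharide response. Stain for those after vehicle, your label, amantadine (up to 800 µM) or 2 mM ManNAc. The free tag should reproduce part of the response, whereas the sugar should not. Next, give one labeled batch both modified and unmodified Jurkat cells. Attribute only that difference to recognition, confirming that amantadine-preblocked targets reduce it. Report labeling's effect on unmodified Jurkat capture separately as activation.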